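**A mouse heart PGP9.5 blot mostly measures muscle, not nerves**

PGP9.5, the standard pan-neuronal marker, is the enzyme UCHL1, and in mouse myocardium cardiomyocytes make roughly three quarters of it, even in healthy hearts. Its level is raised one and four weeks after infarction, and myocytes are the main source of that rise too. At one week, the increase is greatest around the infarct but also reaches remote muscle. Reading the band as innervation can therefore make you report nerve sprouting that never happened, or miss real nerve loss.

The experiment at risk is any comparison that uses a marker in homogenized tissue to stand for nerve supply. Be alert whenever nerves make up little of the sample, because a homogenate pools every cell type. If nerves supply at most 30% of a band, halving their contribution lowers it by at most 15%. A modest change in myocyte expression can mimic or mask that. Neither a loading control nor a brain positive control tells you which cells made the protein.

Human cardiomyocytes near a recent infarct also show increased PGP9.5. The share seen in mice may not carry over to healthy human hearts, other species or atria, so establish the source of the signal there, and in other organs, before treating it as neuronal.

To check, co-stain a few sections from every group, including healthy controls, for PGP9.5 and a myocyte marker such as troponin T or sarcomeric α-actin, using identical exposures and an isotype control. Myocyte staining above background means that the band includes muscle protein, but even a signal too faint to see can add up across so much muscle. Cell-specific knockout tissue, where available, is a workable way to estimate the myocyte share.

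The first replacement to try is measuring fibers in sections, so reserve tissue before homogenizing. Add an independent nerve marker, such as tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic ones. Measure fiber area outside myocytes per myocardial area in matched regions, since whole-field intensity pools the cells just as a blot does. If only lysate remains, try blotting tyrosine hydroxylase against total protein, and report it as sympathetic marker abundance.

Unless you have shown that the band tracks nerves in your samples, report a heart PGP9.5 blot as total myocardial UCHL1, and base conclusions about innervation on fibers you can see.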